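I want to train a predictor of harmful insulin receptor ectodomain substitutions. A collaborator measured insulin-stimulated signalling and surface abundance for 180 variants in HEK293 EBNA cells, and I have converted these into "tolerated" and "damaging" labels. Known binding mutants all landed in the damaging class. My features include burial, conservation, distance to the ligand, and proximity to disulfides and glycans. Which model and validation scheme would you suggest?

Secure the "tolerated" labels before fitting anything. Production cells can make defective receptors signal and reach the surface normally, possibly by folding them better. Your model could learn that buried or glycan-site changes are harmless, and cross-validation against the same labels would reward that mistake. Correctly labelled binding mutants do not rule this out.

1. Have the tolerated variants retested in an insulin-relevant host, such as liver-derived cells, and an unrelated non-production line. Begin with buried, cysteine and glycosylation positions, keeping the assay identical.
2. Include wild type, empty vector, benign variants, a binding mutant and preferably a mild folding mutant that each host must detect.
3. From transfection-corrected signals, derive (variant − empty vector)/(wild type − empty vector), with control-based cutoffs per host.
4. Label double passes tolerated and double failures damaging. Withhold discordant variants and unconfirmed passes.
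5. Fit penalised logistic regression, keeping all substitutions at a residue in the same validation fold.

Little evidence exists on how often labels go wrong this way, so count how many of yours change on retesting.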